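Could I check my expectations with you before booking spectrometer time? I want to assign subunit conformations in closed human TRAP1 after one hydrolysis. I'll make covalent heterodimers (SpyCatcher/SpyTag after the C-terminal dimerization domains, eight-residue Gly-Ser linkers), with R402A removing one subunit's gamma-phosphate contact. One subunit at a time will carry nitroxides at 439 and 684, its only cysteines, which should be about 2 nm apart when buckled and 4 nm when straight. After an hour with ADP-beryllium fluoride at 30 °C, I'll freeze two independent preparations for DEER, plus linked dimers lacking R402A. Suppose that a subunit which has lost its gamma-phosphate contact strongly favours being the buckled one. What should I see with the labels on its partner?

Your signal comes from pairs of nitroxides within one subunit, so I would follow those from labelling to the frozen tube. The covalent link fixes each labelled subunit to its intended partner, and SpyCatcher and SpyTag add no cysteines. Singly labelled molecules, or those with a reduced nitroxide, mainly cost you modulation depth without moving the peaks.

Next comes closure. Dimers left open would contribute their own, probably broader, distances and could blur the assignment. They would have to be a substantial fraction to hide a 2 nm difference, though, and an hour at 30 °C with ADP-beryllium fluoride should favour a stable closed state. The analogue cannot be hydrolysed, so the asymmetry you set with R402A will not be lost to turnover before freezing.

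The fusion or mutation could also distort the closed dimer. To mislead you, either would have to shift a distance by about a nanometre or impose its own conformational preference. Flexible linkers beyond the dimerization domains are unlikely to do that, and your linked dimers lacking R402A test it directly. R402A removes a nucleotide contact without altering either labelling site, so I would expect it to shift the balance between the existing shapes. A new shape would probably show up as a displaced peak.

Because the closed dimer has one buckled and one straight subunit, the labelled partner should be mostly straight, giving a dominant peak near 4 nm and little near 2 nm. Labels on the R402A subunit should give the reverse, while the dimers lacking R402A should show both peaks with roughly equal weight, since either subunit can buckle. Record roughly 3 to 4 µs of dipolar evolution to define the longer distance. That pattern would support the still ATP-bound subunit being straight after one hydrolysis, with R402A standing in for the hydrolysed side.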